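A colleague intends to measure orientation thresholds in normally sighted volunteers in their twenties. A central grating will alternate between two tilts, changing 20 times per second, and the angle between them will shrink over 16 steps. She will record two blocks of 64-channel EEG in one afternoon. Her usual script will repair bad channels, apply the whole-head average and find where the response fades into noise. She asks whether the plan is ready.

I would change one line of the script. Replace the whole-head average with the mean of O1, O2, Oz, POz and Iz, subtracted from each channel. With these volunteers and this stimulus, her current choice will give weaker z-scores and poorer agreement between blocks.

She may object that Oz carries the largest response and should be left out of the reference. But the new Oz is just 0.8 times the difference between Oz and the mean of the other four. That factor scales response and noise alike, so including Oz costs it nothing in z.

She should then score one electrode per volunteer and condition, choosing the one with the highest mean z over the eight largest angles. Pooling the five re-referenced waveforms would leave a flat line.

Some disagreement between blocks will remain, as it does particularly for orientation. The values also should not stand in for behavioral thresholds with static gratings, which they track poorly. She should put the five-electrode reference into the script now and use it from the first volunteer.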